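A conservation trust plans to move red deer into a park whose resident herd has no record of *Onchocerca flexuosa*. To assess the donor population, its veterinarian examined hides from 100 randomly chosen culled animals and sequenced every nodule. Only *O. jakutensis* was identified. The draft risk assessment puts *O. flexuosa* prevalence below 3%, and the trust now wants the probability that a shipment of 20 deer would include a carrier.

**1. Can the 3% figure be used to calculate the shipment's risk?**

No. When a deer is skinned, *O. jakutensis* nodules stay attached to the hide, but most *O. flexuosa* nodules are left in the back fascia of the carcass. These results could have come from a herd in which *O. flexuosa* is widespread.

**2. Would examining more hides give a usable limit?**

It would not. With no positives among n animals, the upper 95% limit is about 3/(n × s), where s is the chance of detecting an infected animal. The draft assumes that s equals 1. On hides, s for this species is unknown and may approach zero, so no limit should be quoted.

**3. What should the trust do before estimating the risk?**

It should examine randomly chosen culled deer at skinning, before trimming. Each inner hide and its matching carcass must be searched, including the fascia from shoulder blades to sacrum and the thighs. Worms from both surfaces should be identified by morphology and sequencing. Until then, the assessment should say that *O. flexuosa* was inadequately sampled and could be common.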